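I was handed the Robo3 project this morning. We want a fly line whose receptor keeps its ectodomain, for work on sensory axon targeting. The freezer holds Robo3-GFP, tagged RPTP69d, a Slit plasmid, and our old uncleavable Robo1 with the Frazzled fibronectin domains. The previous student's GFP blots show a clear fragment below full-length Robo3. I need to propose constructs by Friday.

Reusing the Frazzled insert is tempting, but in cultured cells it does nothing to Robo3's cleavage pattern and costs it detectable RPTP69d binding. Since RPTP69d increases surface Robo3, I could end up blaming shedding for a delivery defect. Only one chimera supports this, and I don't know whether the cut lies elsewhere or the protease tolerates the insert.

My first job is therefore to find the site. I'll add an ectodomain tag, collect lysate and medium, and run deglycosylated fragments beside truncation standards. Then I'll try several short deletions and length-preserving substitutions, keeping native fibronectin domains wherever possible. Even changes near the membrane could disturb RPTP69d binding.

At similar expression, I need less ectodomain in the medium and a clear drop in fragment/(fragment + full length) on GFP blots. I also need Slit and RPTP69d to co-precipitate. Finally, detergent-free ectodomain staining divided by GFP must rise with RPTP69d as it does for wild type.

None of these designs is validated yet. I'll inject only those passing everything, then recheck cleavage in neural tissue.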